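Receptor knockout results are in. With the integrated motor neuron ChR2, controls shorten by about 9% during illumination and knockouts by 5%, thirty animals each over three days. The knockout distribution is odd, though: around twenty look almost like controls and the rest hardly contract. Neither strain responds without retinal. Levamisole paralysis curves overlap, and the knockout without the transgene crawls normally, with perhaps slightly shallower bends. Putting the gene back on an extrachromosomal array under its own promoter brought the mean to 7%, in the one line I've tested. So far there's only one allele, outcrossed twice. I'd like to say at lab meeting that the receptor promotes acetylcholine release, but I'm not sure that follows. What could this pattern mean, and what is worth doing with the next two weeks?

It doesn't follow yet. With two thirds of the knockouts nearly normal, my first suspicion is that the others lack working ChR2. A general reduction in release would more likely shift the whole distribution.

These are the possibilities, likeliest first:

- ChR2 may be silenced or still segregating after the cross. A heterozygous parent gives a quarter nontransgenic offspring, close to your fraction. Check motor neuron fluorescence and rederive a homozygous stock if needed.
- Retinal or illumination may have varied. Ten failures could be one day's animals, so plot by day and plate, and use fresh retinal plates kept dark.
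- A background mutation may be segregating after only two outcrosses. Outcross further and test another allele.
- The phenotype may be real but incompletely penetrant, perhaps affecting motor neuron development or excitability.

The levamisole result argues against a gross muscle defect, but doesn't measure release or test ACR-16 receptors. The 7% rescue is inconclusive, since a few fewer nonresponders could produce it by chance.

This week, assay animals individually and blind, score their fluorescence afterwards, then single about ten responders and ten nonresponders and test their progeny. Dim or dark nonresponders implicate the transgene. Bright ones that breed true suggest a background mutation, while the same mixture from both groups suggests incomplete penetrance. Also order a second allele, start outcrossing, and inject for more rescue lines.

If nonresponders are bright, inspect their motor neurons at high magnification. Some integrated transgenes disturb neuronal development when homozygous, possibly more so in a mutant, though yours may be harmless. If the neurons look abnormal, compare morphology and responses in transgene heterozygotes of both genotypes, made by mating homozygous ChR2 males to otherwise identical hermaphrodites lacking it.

In week two, run blind aldicarb assays on strains without ChR2, using 1 mM and about 25 animals per genotype on each of three days. Resistance with normal levamisole sensitivity would support reduced release. Compare rescue animals with their array-negative siblings, scoring the fraction responding. Neuron-specific rescue and electrophysiology can follow if the effect survives.

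At lab meeting, show the individual points and say, "About a third of knockouts fail to respond to motor neuron stimulation despite normal levamisole sensitivity, and I'm testing whether that reflects the receptor or the transgene."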